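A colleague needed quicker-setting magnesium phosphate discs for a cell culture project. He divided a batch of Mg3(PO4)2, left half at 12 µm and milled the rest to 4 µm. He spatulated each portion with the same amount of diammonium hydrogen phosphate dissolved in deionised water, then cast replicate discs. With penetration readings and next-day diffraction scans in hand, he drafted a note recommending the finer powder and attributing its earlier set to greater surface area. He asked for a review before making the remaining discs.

A hasty review would wrongly reject this recommendation on the ground that fine Mg3(PO4)2 suppresses struvite. That objection belongs to premixed glycerol formulations containing no water. They depend on water soaking in after placement, and fine powder appears to hamper its passage, steering the reaction toward dittmarite without raising conversion.

These discs were spatulated with salt dissolved in water. The water was therefore already distributed through each disc when it was cast, and a hardened surface could not shut it out. There is no reason to prescribe a mostly coarse blend on that account.

His interpretation is the standard one and is reasonable. Milling exposes more surface, which speeds dissolution and brings setting forward. It may also reduce crystallinity, and the note could mention that contribution. Splitting one batch and holding the liquid constant made the comparison fair.

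He should proceed with the 4 µm powder, provided that he can cast a full tray before it stiffens. The final note should give the spread of setting times and the phases identified in his existing scans.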